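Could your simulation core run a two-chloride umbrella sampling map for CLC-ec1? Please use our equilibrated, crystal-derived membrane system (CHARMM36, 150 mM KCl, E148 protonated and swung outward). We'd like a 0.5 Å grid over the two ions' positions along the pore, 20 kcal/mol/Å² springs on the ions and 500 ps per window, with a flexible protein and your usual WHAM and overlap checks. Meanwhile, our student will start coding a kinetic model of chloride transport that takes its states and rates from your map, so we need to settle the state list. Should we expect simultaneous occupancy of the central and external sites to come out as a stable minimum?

The natural expectation is yes. The E148Q crystal structure holds halides at both the central and external sites, and a protonated, outward E148 should mimic it. But suppose our map shows only a shoulder there. What could cause that?

Two chlorides about 4 Å apart repel strongly, so their stability depends on precise coordination by S107, Y445 and the backbone amides around E148 and F357. A small rearrangement could shift that balance by several kcal/mol. Swinging E148 outward vacates the external site, but it doesn't ensure that the surrounding protein has adapted to two ions. F357 catches my attention because its backbone lines the sites while its bulky side chain is packed tightly enough to turn only rarely. Such motions can take many nanoseconds or longer, so in 500 ps even a flexible protein will mostly keep its starting conformation.

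Would our checks notice? The springs give a positional spread of about 0.17 Å, making overlap at 0.5 Å spacing thin but probably workable, and any gaps would be visible. Fixed charges could also bias binding, though I can't confidently assign the direction. Conformational trapping worries me more, because windows sharing one unrelaxed pore can overlap and give a smooth, apparently converged WHAM surface.

So I believe double occupancy is physically plausible, but I see a substantial risk that this protocol makes it shallow or unstable. I am more confident about the sampling limitation than about F357 being responsible. A kinetic model built directly from that map could lose a real state and inherit inflated barriers.

We can run it, but don't count on that minimum. I would first repeat the windows around it from structures relaxed at length with both ions bound, including alternative F357 rotamers, and sample that torsion explicitly if the results differ. Meanwhile, your student should include double occupancy provisionally and keep the state list editable, allowing more than one protein conformation per occupancy.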